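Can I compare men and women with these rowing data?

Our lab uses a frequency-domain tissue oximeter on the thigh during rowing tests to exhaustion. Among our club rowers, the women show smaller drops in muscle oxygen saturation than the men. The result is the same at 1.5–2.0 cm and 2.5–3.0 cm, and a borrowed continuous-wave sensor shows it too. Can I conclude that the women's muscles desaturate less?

Not yet. Both instruments and both spacings sample subcutaneous fat, which desaturates less than muscle. Slope calculations largely remove skin pigment, but millimeters of fat can blunt all these readings together, even in lean rowers.

Measure fat thickness under the probe and fit drop = a + b × thickness for each spacing, then repeat with sex and fitness included. A persistently negative b supports dilution, while a flat slope in a small crew settles little. Compare total hemoglobin too, since higher values at the longer spacing suggest layering. Without thickness measurements, report fat's contribution as unknown.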